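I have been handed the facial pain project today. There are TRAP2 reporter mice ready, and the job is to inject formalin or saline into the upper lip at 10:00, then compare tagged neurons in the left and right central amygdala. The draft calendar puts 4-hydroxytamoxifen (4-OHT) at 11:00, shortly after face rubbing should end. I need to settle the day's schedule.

I should give 4-OHT at 15:00, five hours after the lip injection. Holding and pricking a mouse excites this nucleus too, and the resulting CreER can still label cells with dosing two hours later. By five hours, saline labeling should be near baseline while formalin activity continues. I may lose cells active only in acute pain, but I want specificity. This is no proven optimum, so I will check both treatments at two and five hours against 4-OHT alone, looking for quiet saline controls with strong formalin labeling.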